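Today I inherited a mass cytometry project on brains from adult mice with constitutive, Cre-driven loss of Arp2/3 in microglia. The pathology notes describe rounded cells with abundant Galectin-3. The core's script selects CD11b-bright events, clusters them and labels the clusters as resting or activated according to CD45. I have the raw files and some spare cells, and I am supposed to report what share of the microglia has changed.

These data arise when metal-tagged antibodies bind a cell and the instrument counts ions from the tags. A cell with little surface CD11b gives a weak signal, just as it would with fluorescence. After developmental Arp2/3 loss, reactive microglia can keep low CD45 while a subset loses much of its CD11b. The script could thus delete that subset and call the remainder resting.

I will replace its entry gate with live, single CD45-positive cells, minus those expressing CD3, CD19, Ly6C or Ly6G. I will demand no minimum for CD11b, P2RY12 or TMEM119, and I will drop the automatic activation labels. Spare cells stained with everything except CD11b will indicate background.

If CD11b resolves two groups among CD45-low cells, I will report low/(low + high) for each mouse and both signals for each group. I will call this the CD11b-low fraction, since bright cells may have changed too.

The supporting evidence is slim and assay sensitivities differ, so I will also score CD11b in parenchymal PU.1-positive cells in mutant and Cre-only sections.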